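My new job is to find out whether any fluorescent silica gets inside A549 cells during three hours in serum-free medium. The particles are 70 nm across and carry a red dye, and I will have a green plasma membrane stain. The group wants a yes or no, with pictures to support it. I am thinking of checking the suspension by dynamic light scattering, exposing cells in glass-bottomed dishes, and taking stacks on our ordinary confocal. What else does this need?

I should be ready to see micrometre-sized clumps on the cells, since silica can do that without serum even when the suspension looks well dispersed. That matters when the aim is to count by STED, where clumps saturate the detector and cannot be split into particles. For such a job I would expose in 10% fetal bovine serum. But nobody here wants a count. I only have to tell inside from outside, which orthogonal sections will do, and the question is specifically about serum-free exposure.

1. I will seed the cells sparsely enough to see their outlines, including a dish that gets no particles and one that gets particles but no membrane stain.

2. I will rinse off the growth medium, add a fresh dispersion in serum-free medium, and incubate for three hours.

3. I will wash away loose particles, stain the membrane, and image promptly, before much of the stain is itself internalised.

4. Using the control dishes, I will check background and bleed-through. I will scan the two channels sequentially, with the pinhole at about one Airy unit.

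5. I will collect finely spaced stacks from below the cells to above their tops, in several fields per dish.

6. I will inspect each candidate signal in both xz and yz views. Red signal above background and clearly enclosed by the membrane in both is internal. Anything sitting on the outline, or blurring inward from a bright surface clump, will not be taken as evidence of entry.

7. I will repeat the exposure on another day and give a qualitative answer, with representative sections and the medium stated.

An unresolved cluster inside a cell answers this question just as well as a single particle would. I will keep the medium serum-free and book the ordinary confocal.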